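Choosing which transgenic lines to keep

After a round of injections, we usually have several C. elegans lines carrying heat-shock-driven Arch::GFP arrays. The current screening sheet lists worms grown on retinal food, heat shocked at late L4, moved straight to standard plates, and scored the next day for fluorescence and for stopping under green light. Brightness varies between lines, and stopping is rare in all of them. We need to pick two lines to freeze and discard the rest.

Rescreen every line with retinal available after heat shock before discarding any. The existing scores cannot rank them. Free retinal seems to run short within about 6 hours of leaving supplemented food, but Arch needs about 12 hours to reach full effect. Even an excellent line will give essentially no paralysis on that schedule.

1. Seed plates with bacteria containing 500 µM all-trans-retinal. Prepare enough for recovery, because that is when the protein appears and needs its cofactor.
2. If worms induced yesterday are still available, feed them on these plates for at least 3 hours and retest. Existing Arch loads in that time, so a recovered response identifies the fault quickly.
3. For the ranking, heat shock fresh late L4 larvae at 37°C for 30 minutes. **Recover them on retinal plates**, in the dark at 20°C. This step matters most, since earlier feeding cannot replace it.
4. Include a group from each line that never receives retinal, to reveal stopping unrelated to Arch. Add an immediate-withdrawal group to check the diagnosis. It should resemble the unfed group.
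5. Score all lines at the same interval, 12–24 hours after induction. Earlier scoring catches Arch still developing, and most of the response is gone by three days.
6. If scoring requires standard plates, transfer at 24 hours and score promptly. Loaded Arch lasts at least another day. Transfer between 3 and 24 hours needs a pilot.
7. Divide 550 nm light power by illuminated area, and test a series from about 2 to 16 mW/mm². Lower intensities help separate lines that all respond at the top.
8. Keep the lines with the most reliable stopping above their unfed controls. Brightness alone is insufficient, because Arch::GFP fluoresces without retinal.

The timings come from sparse evidence, with depletion inferred from behavior. Arrays are also mosaic, so repeat close rankings on another day.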